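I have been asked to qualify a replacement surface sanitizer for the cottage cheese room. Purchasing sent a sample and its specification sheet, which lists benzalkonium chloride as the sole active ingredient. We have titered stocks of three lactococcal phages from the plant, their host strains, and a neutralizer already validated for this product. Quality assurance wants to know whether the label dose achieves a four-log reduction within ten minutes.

I should run an ordinary suspension test and use the standard log reduction.

The case that would change my mind is a product containing polymeric biguanide (PHMB). That polymer can pull intact phages together, and a whole cluster registers as one plaque, so apparent kill can exceed real kill. A validated neutralizer is no protection, since validation never puts phage in active sanitizer. With PHMB, I would withhold any figure until I had compared titers across contact times and dilutions for irregular jumps. Our sheet lists only benzalkonium chloride, which gives consistent curves, so I can read plaque loss as inactivation.

My plan is as follows.

1. I will expose each phage, at no less than 10⁷ plaque-forming units (PFU) per mL, to the label dose in 1% whey. A matching control gets water in place of sanitizer.
2. At ten minutes, I will immediately dilute each sample 50-fold into neutralizer, keeping mixing and holding times the same throughout.
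3. I will plate tenfold dilutions on the appropriate host, including the neutralized sample itself, and count a suitable plate after incubation.
4. I will calculate PFU/mL = plaques × 50 ÷ (mL plated × dilution), entering a hundredfold dilution as 0.01.
5. I will take log₁₀(control titer ÷ treated titer), repeat for three independent trials, and compare each isolate's mean and spread with the four-log target.

I need enough range to see that target. With 0.1 mL of neutralized sample, one plaque represents 500 PFU/mL, so starting at 10⁷ gives only about 4.3 logs. I will aim for 10⁸ and report blank plates as a reduction beyond the measurable limit.

Related phages can differ by several logs, so the most tolerant isolate will decide my recommendation. Nothing here calls for microscopy or an investigation of clumping, and I can start the host cultures today.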